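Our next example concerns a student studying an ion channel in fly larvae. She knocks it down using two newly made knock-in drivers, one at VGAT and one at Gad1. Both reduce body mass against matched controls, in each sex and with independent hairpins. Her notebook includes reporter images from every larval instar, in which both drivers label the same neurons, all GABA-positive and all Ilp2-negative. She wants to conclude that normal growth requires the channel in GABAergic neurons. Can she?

She can. Think about when agreement between two such drivers would mislead us. The commonly used VGAT-Gal4 and Gad1-Gal4 lines label different larval populations, each only partly positive for GABA. That VGAT line also reaches the insulin-producing cells, which regulate growth, while that Gad1 line misses them. Two sets of small larvae can then reflect two separate sites of action. With those stocks, you would test Ilp2-Gal4 and shield the insulin-producing cells using Ilp2-LexA with LexAop-Gal80, even if insulin signalling seemed healthy.

Now look at her images. Expression is a property of the particular line, and she has examined hers throughout larval life. Neither driver labels an Ilp2-positive cell, so there is nothing there to shield. Nor is there a GABA-negative population in either pattern to offer a rival explanation. Building the extra stocks would cost her generations of crosses without resolving any open question.

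She should therefore compare each knockdown with its controls within each sex, show the staining beside the weights, and report a larval growth requirement in GABAergic neurons.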